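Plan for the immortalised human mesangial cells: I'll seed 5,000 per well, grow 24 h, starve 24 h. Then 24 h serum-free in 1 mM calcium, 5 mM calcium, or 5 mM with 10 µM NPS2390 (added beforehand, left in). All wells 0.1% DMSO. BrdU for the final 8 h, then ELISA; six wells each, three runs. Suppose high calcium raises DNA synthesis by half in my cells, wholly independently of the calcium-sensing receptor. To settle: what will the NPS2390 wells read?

Let's start with what this assay assumes. Starving cells and then measuring BrdU works best in cells that become quiescent without serum and stay attached. Immortalised mesangial cells may keep cycling, giving us a high baseline and less room for stimulation. But we have supposed that calcium raises synthesis by half in these very cells, so that room exists. Starting from 5,000 adherent cells with an 8 h pulse, we should also be able to keep the ELISA within its linear range.

Then we ask whether the inhibitor could lower BrdU by another route. NPS2390 is used against the calcium-sensing receptor, but it is also an antagonist of group I metabotropic glutamate receptors, best known in neurons. To erase our increase, it would have to block the actual calcium-responsive pathway or cut overall incorporation by a third. That is possible at 10 µM without serum, but nothing here suggests that these cells depend so heavily on glutamate signalling or would suffer that much toxicity. Adding NPS2390 wells at 1 mM calcium would check for an effect on basal synthesis. The DMSO is already matched, so it cannot explain a difference.

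If we set the blank-corrected 1 mM calcium wells to 100%, we expect about 150% with 5 mM calcium and about 150% with 5 mM calcium plus NPS2390. Blocking a receptor that contributes nothing to the response should leave the increase intact.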